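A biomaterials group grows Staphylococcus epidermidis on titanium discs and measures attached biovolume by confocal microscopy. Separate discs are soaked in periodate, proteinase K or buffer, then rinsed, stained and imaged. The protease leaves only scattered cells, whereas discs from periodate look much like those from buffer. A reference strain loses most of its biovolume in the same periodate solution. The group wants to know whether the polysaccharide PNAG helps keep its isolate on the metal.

Begin with what an image records. If a buffer-treated disc retains biovolume C and a treated disc retains T, both corrected for background, percentage removal is 100 × (1 − T/C). This rises only when a treatment weakens the matrix enough for cells to rinse away. Chemical damage that leaves them attached goes uncounted.

Periodate opens sugar rings, but severing the backbone takes further hydrolysis. That is probably why T can stay near C in a PNAG-dependent biofilm. The reference shows that the solution is active, without showing that every PNAG matrix will yield to it. Moreover, a structure needing both protein and PNAG fails when either is cut. A protein matrix and a mixed matrix can therefore give these same images. Separating them requires cutting PNAG itself, which dispersin B does.

1. Grow replicate discs, including known PNAG-dependent and PNAG-independent strains. Wash them and confirm that biovolume is well above background.
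2. Give one set dispersin B at 20 µg/ml for 30 minutes at 30°C.
3. Give another proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
4. Rinse and image these alongside matched buffer discs. Judge removal against replicate scatter and the known strains.
5. Boil equal amounts of disc-grown cells in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody.

Removal by both enzymes indicates a mixed matrix. Removal by protease alone indicates a protein-dependent, PNAG-independent matrix if the blot is negative. If it is positive, PNAG is present without a demonstrated structural role.

Periodate resistance has no established frequency, and some labs see none. Check on your titanium surface by including discs in 10 mM sodium metaperiodate, 50 mM acetate, pH 4.5, for two hours at 37°C. Look for blot-positive biofilms that survive this but detach with dispersin B.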